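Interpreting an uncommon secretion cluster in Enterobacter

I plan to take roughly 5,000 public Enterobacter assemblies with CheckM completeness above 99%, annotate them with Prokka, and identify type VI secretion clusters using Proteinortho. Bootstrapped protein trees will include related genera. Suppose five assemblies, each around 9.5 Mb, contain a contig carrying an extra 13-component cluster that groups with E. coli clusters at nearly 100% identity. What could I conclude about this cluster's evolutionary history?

CheckM completeness measures whether expected single-copy marker genes are present. It does not penalise extra DNA, so an assembly containing two organisms can score above 99%. Enterobacter and E. coli genomes are each roughly 4.5 to 5.5 Mb, which makes 9.5 Mb about the size of both together and far more than plasmids would plausibly explain.

You therefore could not conclude that the cluster was horizontally transferred. Most likely, these five assemblies are mixtures, and the contig is nearly identical to E. coli because it came from E. coli cells or reads. Your trees would group it there with strong bootstrap support either way.

Check the CheckM contamination scores, which I would expect to be very high, and classify all the contigs, looking for a second set of housekeeping genes belonging to E. coli. Exclude confirmed mixtures and filter the whole collection on contamination and size. A case for transfer would need reads joining the cluster to Enterobacter chromosomal sequence, or its recovery from a repurified Enterobacter isolate.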